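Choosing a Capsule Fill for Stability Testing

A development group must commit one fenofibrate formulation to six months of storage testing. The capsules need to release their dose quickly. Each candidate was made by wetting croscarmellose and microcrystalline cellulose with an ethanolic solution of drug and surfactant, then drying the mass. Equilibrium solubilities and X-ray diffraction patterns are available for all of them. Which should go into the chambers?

The usual choice is the most soluble, least crystalline candidate, but neither property guarantees fast release. Drying a drug with microcrystalline cellulose can make it dissolve slower or faster than a dry blend.

Before committing, load the solution onto croscarmellose alone, dry it, and only then blend in the cellulose. Where co-drying hinders release, this can roughly double early dissolution even when extra surfactant achieves nothing. Laboratories disagree on the direction, so test this preparation against both a dry blend and its co-dried equivalent, matching granule size. Select the stability batch from those curves.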